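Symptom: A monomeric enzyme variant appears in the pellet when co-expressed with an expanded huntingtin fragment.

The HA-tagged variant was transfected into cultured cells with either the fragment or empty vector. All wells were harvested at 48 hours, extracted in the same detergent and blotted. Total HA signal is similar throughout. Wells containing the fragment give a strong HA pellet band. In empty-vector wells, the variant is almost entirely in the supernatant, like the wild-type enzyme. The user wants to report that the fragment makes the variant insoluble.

A quick reading of a pellet band overstates recruitment when the partner would have pelleted anyway. This can happen with engineered monomers. Overexpressed F50E/G51E SOD1, for example, becomes about as insoluble as a strongly aggregating disease mutant without any help. The concern applies when a partner pellets alone, or when its solubility has been judged only from purified protein or diffuse fluorescence.

Neither applies here. The empty-vector wells contain the same tagged variant at a similar level, extracted at the same time in the same detergent, and it is as soluble as wild type. The straightforward reading is correct.

Action: Quantify the existing blots. For each replicate, adjust the HA signals for the proportion of each fraction loaded, then divide pellet by supernatant. Compare the ratios with and without the fragment, and report a reproducible increase as fragment-dependent insolubility. There is no need to redesign the construct or reduce its expression. Separate evidence of association is needed only if the claim is extended to say that both proteins lie in the same aggregates.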